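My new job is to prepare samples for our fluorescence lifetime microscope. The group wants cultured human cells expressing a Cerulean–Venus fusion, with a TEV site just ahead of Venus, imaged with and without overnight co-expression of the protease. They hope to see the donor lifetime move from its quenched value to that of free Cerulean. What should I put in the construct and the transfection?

The obvious first try is the plain canonical site with lots of protease plasmid. In human cells, though, that site is only partly cut overnight, and more than half of the FRET remains. Measuring lifetime will not change that, because uncut donors stay quenched. Methionine at P1′ is no escape, as it nearly abolishes cleavage. Keeping glycine and putting FLAG straight after it gives nearly complete cutting in these reporters with much less protease. I will build that, transfect 100 ng each of reporter and protease plasmid per 500,000 cells, and compare lifetimes with reporter-only cells.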